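When candidates with different needs share one test condition, those it suits least can appear to lack an ability that they possess.

Eggplant anther culture shows how. Some genotypes yield embryos on the usual medium, while others yield only lumps of callus, so plating more of them is unlikely to help. A weaker medium with less sugar and different hormones can draw embryos from those genotypes, though the responsible ingredient is unidentified.

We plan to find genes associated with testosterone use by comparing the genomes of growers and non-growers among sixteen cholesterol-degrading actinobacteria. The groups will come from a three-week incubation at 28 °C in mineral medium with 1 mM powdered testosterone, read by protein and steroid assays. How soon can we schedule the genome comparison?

The grouping rests on one formulation for sixteen strains, so it may reflect fit as much as ability. Powder stands where the usual anther medium stood. Capable strains could land among the non-growers, hiding the genes we want.

For unexplained reasons, each strain–steroid pair has its own carrier needs, and the carriers cannot be assumed to substitute for each other. Even a strain that takes cholesterol unaided may need one for the more soluble testosterone. Allow two incubations, or six weeks plus assays.

1. During the first, check carrier tolerance on a known substrate.
2. Retest every negative with 0.5–1.5% methyl-β-cyclodextrin and, separately, 0.05–0.5% tyloxapol.
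3. Include inoculated steroid-free and uninoculated steroid controls throughout.
4. Only then assign groups, counting reproducible net growth with removal under any delivery as positive.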